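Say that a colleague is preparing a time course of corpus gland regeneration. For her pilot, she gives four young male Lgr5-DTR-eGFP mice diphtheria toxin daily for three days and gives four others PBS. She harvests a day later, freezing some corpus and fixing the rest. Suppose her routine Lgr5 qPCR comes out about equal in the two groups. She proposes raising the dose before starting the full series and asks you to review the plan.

She should look at the chief cells before changing the dose. On this regimen they can be lost with no detectable drop in corpus Lgr5, so her reading does not establish failure. In situ hybridization could mislead her too, as the remaining gland and isthmus cells express the gene. The deciding measurement is a count of cells containing gastric intrinsic factor (GIF).

Her protocol should read as follows, and her stored tissue can enter at the embedding stage.

1. Give 50 µg/kg toxin intraperitoneally on each of three successive days, with PBS for controls.
2. Collect the validation group 24 hours after the final dose. GIF begins to return by day three, so later regeneration samples could understate the initial loss.
3. Reserve unfixed corpus for RNA. Fix matching lengthwise strips of greater curvature in 4% paraformaldehyde overnight, then embed them in paraffin.
4. Retrieve antigen and incubate sections overnight with GIF antibody, beginning at 1:400 and adjusting as needed.
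5. Code the slides and count positive cells in vertically cut glands. For every mouse, calculate depletion as 1 − (GIF+ cells per gland ÷ mean of the controls).
6. Verify on H&E that chief cells are actually missing.

Higher Ki67 or Rspo3 mRNA would support the presence of injury, but neither is specific enough to replace the count.

Labs have had mixed results with Lgr5 as a readout, so she should line up GIF, H&E and qPCR for her own animals. Her pilot meets the minimum of three per group. The transcript earns a supporting role only if it declines when the cells do.

If chief cells remain, she should go over genotype, toxin, dosing and timing. If they are depleted, she should keep her dose and start the series, using the 24-hour GIF count as the baseline for recovery.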